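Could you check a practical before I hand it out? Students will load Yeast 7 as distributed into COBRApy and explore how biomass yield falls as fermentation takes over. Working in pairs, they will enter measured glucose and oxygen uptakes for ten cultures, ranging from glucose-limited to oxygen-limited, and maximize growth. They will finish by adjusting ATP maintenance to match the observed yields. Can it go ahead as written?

The usual worry is that a model given only glucose misses the switch to fermentation, but your students enter oxygen too.

I'm more concerned about fitting a global parameter on top of an unchecked optimum. Solvers evade a tight constraint wherever the network lets them, including by routes that no cell has. A parameter acting on every condition can then spread the error around without removing its source.

In your oxygen-limited cultures, Yeast 7 will use an artificial loop, probably as a nonrespiratory energy supply, and yields will come out too high. Students will raise maintenance to compensate, spoil their respiratory predictions, and perhaps decide that fermenting cells are simply more expensive to maintain.

Add a step before the fitting. Have them set the bounds of r_1117, a mitochondrial aspartate transport reaction lacking known support, to (0, 0) in all ten cultures. They should plot predicted minus observed growth against the glucose-to-oxygen ratio, before and after, expecting the excess at high ratios to shrink. Any pair still seeing it should minimize total flux at optimal growth and trace the remaining loops, and only then move on to maintenance.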